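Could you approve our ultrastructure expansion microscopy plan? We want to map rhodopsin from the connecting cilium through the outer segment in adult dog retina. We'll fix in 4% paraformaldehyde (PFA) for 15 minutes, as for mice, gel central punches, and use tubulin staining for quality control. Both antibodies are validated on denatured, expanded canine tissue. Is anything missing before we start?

Antibody recognition would be most people's concern, but your validation answers that.

The weakness is that your quality control watches something more robust than your target, after only minimal preservation. A hardy structure can come through conditions that wreck its neighbour, so its appearance gives false reassurance.

Here the cilium will pass inspection while the outer segments break and balloon, probably because a quarter of an hour stabilises their membranes too little. Your rhodopsin map would show gaps and bulges that the living rods never had.

Change the fixation before starting. Give the opened eyecup 3 hours in 4% PFA, then 24 hours in 2% PFA, and cut punches afterwards. This protects outer segments better, with expansion still near fourfold and ciliary protein localization unchanged. Keep SDS denaturation at 95°C for 90 minutes, and judge preservation by comparing the rhodopsin channel with an unexpanded section.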